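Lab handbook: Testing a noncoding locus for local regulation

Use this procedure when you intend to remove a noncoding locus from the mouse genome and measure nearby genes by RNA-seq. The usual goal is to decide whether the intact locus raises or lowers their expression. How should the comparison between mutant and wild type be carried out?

Inspect the entire interval before interpreting any neighbor. The two-exon Hotair deletion generates extended RNAs in embryos, one reaching a divergent gene. Other alleles may or may not do so, and per-gene totals won't tell you.

1. Choose a tissue where the neighbor changes, and control stage, dissection and linked background, which can mimic genotype effects.
2. Prepare stranded libraries, preferably rRNA-depleted, because polyA capture can overlook extensions.
3. Display unique reads through both flanking genes in each genotype. This exposes transcription outside annotations.
4. Flag even weak wild-type RNAs that start outside the deleted segment and stop within it, since they may lose their terminators. Trace them in mutants.
5. Count each strand in shared windows, especially from breakpoint to neighbor, so that missing DNA doesn't distort the comparison.
6. Establish continuity by de novo assembly followed by strand-specific RT-PCR or long reads, because coverage can merge separate RNAs.
7. If a sensitive check is negative, set readthrough aside. If an extension arrives, regard it as a candidate cause, claim only an allele effect, and test whether restoring a terminator abolishes both changes.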